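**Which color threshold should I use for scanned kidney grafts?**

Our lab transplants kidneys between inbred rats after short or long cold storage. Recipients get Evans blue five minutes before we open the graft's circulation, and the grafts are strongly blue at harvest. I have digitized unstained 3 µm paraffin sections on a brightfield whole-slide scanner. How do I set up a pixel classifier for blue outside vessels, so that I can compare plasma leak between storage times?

**Best answer**

Train it on albumin immunostaining. Your scanner uses transmitted light just as a microscope does, and at that thickness a processed section can retain obvious blue blood with no discernible leaked dye. Thresholding could make both storage groups appear intact.

On new sections, perform retrieval and block endogenous peroxidase. Start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Detection takes 50 minutes in 1:400 peroxidase secondary, five in DAB and one in hematoxylin. Optimize until nonischemic kidney shows just faint vessels and tubular droplets. Scan no-primary and DAB-only graft slides too, or the classifier may learn hemoglobin as albumin.

Mask vessels and small droplets, then calculate the percentage of tubules per zone with brown lumens or diffuse brown cytoplasm. The results should track gross color and weight gain.

Keep your existing scans, since blue red cells show where recipient blood entered. This advice rests on limited observations after arterial clamping, so overlay a few stained and unstained graft scans to confirm the mismatch.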